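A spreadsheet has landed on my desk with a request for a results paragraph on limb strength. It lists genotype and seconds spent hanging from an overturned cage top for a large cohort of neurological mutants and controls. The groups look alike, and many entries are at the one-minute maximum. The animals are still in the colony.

What these columns cannot tell me is how each mouse stayed up. Free climbing earns the same score as clinging motionless with hooked hind paws and a coiled tail. However large the cohort, a big deficit could be hiding here.

My paragraph will say: "Hang time did not differ. Compensation or the cutoff could conceal weakness, so strength remains unresolved."

To go further, I'll repeat the test on camera and score time moving, hooking and tail use. Such compensation is a qualitative observation from one line, so I need to look for myself.

I'll also offer just one hold, a metal rod 3 mm wide and about 90 cm long, on posts around 60 cm above padding. Over three 60-second trials, I'll record latency, hind paw lifting and travel, with reaching a post scored as success. I'll keep trials separate to reveal learning, applying Welch's test or censoring frequent successes.

If practiced controls inch along while mutants dangle and drop, I'll report impairment that may involve strength, coordination or trunk control, and cross-check it against beam foot slips.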